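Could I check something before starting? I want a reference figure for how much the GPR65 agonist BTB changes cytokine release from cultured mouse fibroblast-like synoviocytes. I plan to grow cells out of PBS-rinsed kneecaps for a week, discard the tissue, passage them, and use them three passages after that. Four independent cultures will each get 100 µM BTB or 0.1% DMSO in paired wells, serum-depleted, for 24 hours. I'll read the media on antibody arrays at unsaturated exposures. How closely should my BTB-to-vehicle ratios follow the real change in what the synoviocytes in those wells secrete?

Your ratios depend first on whose secretion you are collecting. Explant outgrowth is classically used on dissected synovium, and it relies on fibroblasts migrating out and outgrowing everything else. A mouse kneecap also brings cartilage, bone, marrow and resident macrophages. The macrophages matter most, because they express GPR65 and can release far more of some cytokines per cell than fibroblasts do, so even a few percent could affect certain spots.

Your preparation does have the properties the method needs, though. Synovium adheres to the patellar margins, rinsing removes loose blood cells, and chondrocytes and bone cells largely stay in the tissue you discard. Macrophages detach poorly and expand little without added growth factors, so each passage depletes them. They would be a real concern in the initial outgrowth, but after that first passage and three more they are unlikely to drive the response.

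The array, in turn, relies on spot intensity rising roughly in proportion to concentration. Comparing the same antibody between paired media largely removes differences in antibody performance, serum depletion reduces background, and unsaturated exposures avoid clipping the image. Very abundant cytokines can still approach the capacity of their capture spots, compressing the ratio, while a vehicle spot near background gives an unstable denominator. These limits affect the extremes of the range and should not distort the overall pattern.

I would go ahead. For cytokines clearly detected in both conditions, your background-subtracted, reference-normalised ratios should follow the real change in synoviocyte release over 24 hours in direction and approximate size. As a rough guide, changes of twofold or more should show clearly, while changes of 20% may not. Report anything undetectable in vehicle as induced, without a fold value, and use an ELISA standard curve if a particular cytokine needs a precise figure.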